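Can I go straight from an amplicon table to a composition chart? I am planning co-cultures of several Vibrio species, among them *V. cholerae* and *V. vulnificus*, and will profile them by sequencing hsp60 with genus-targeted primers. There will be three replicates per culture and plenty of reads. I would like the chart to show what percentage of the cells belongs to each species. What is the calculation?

Dividing by total reads gives you read percentages, and in cultured mixtures those overstate both species you name. Expect a bit more than double when each is about 10% of the cells, and roughly 1.3-fold when each approaches a third. Deep sequencing and matching replicates won't expose this, because every replicate carries the same bias.

Both species have two hsp60 copies, which might be part of the reason. Nobody has pinned down the cause, though, so don't just divide by two.

Count cells of your main species and prepare replicated mixtures, some in equal proportions and some skewed. Extract and amplify them exactly like your co-cultures, summing both gene copies within a species.

If the discrepancy matters, try this correction first. From the equal mixture, calculate efficiency = read share / cell share. Divide each sample share by that species' efficiency, then rescale to 100%. This assumes relative efficiencies stay fixed, so see whether it recovers the skewed mixtures.

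If it does, chart estimated cell percentages. Otherwise, label the axis "percent of reads" and note that those two species may be overstated.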